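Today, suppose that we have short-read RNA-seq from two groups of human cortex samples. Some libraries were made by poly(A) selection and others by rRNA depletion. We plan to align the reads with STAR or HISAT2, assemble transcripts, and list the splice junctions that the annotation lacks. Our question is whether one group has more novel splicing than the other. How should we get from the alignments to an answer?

Screen the junctions by flanking similarity and genomic copy number before you assemble anything. The tool is EASTR, and you run it on each sample after alignment.

You need it because both aligners report introns that don't exist, joining one repeat to a similar one nearby. The likely reason is that a slightly mismatched, unspliced read scores higher in two pieces. In cortex, suspect junctions carry around 7% of spliced alignments after rRNA depletion, which is five to eight times their share after poly(A) selection. So library preparation alone can make a group look richer in splicing.

Your instinct will be to demand a canonical motif, a long overhang and plenty of reads. Some false junctions satisfy all three. They can also recur across donors, and some are annotated. Nor will changing aligner settings buy you the same improvement.

EASTR takes a 100-base window around each of the two splice sites and asks whether they resemble each other. It then counts the genomic copies of that similar sequence and removes the alignments at suspect junctions. Hand the filtered files to StringTie2, and expect about 5–20% fewer unannotated introns, usually with slightly more reference transcripts. Keep your ordinary checks too, since junctions with unlike flanks go straight through.

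Next, report the fraction flagged in each group, count distinct junctions again, and make your comparison with the new counts. A surplus of false junctions is not splicing, even when the repeat expression behind it is real.

Finally, hold on to the flagged list, as it may contain real events. For any that you care about, realign the reads end-to-end without splicing. Do they fit a repeat copy with just a few differences? Then leave the junction out. Do they fit only when spliced, reaching unique sequence on both sides? Then retain it as a candidate, check genomic DNA for a deletion, and seek direct RNA reads that confirm it.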